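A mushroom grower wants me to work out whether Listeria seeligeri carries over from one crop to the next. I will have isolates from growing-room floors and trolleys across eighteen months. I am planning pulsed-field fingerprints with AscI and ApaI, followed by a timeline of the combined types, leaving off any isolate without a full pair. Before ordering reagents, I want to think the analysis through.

Leaving isolates off is harmless only if the losses are unrelated to type. In Austrian dairy L. innocua they are related: certain abundant types that recur for years give good AscI patterns and no usable ApaI pattern. The failure probably reflects the strains themselves. Demanding a full pair there erases long stretches of the timeline. Mine is another species in another sector, so I will look for the same behaviour before altering my scheme.

I will sort any ApaI failures by AscI type and by run. For a few of them, I will cast fresh plugs, wash them well and digest with each enzyme, alongside a control that ApaI is known to cut. Should the control fail, I will fix the procedure and repeat. Should everything cut, I will carry on with both enzymes and fresh plugs.

Should only those isolates fail ApaI again, my first move will be an AscI timeline, drawn with and without them. I will note "ApaI non-typeable" without treating it as a sign of identity, and judge carry-over from the timeline that includes every good AscI pattern.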